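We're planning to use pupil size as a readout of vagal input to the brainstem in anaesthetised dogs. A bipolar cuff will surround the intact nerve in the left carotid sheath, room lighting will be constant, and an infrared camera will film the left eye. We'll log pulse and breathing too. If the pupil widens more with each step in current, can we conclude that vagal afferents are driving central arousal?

Your inference depends on there being just one route from electrode to readout. Where several pathways are packaged together, a stimulus can reach the same endpoint by an unintended route, and that route will also respond more as the dose rises.

In dogs, the cervical vagus and sympathetic trunk share a sheath, and the sympathetic fibres ascend to control the pupil's dilator muscle on that side. You could get a convincing curve without involving the brainstem at all, and so overestimate central arousal. Filming both eyes would help, since mainly left-sided dilation would suggest direct sympathetic stimulation.

The same trap exists, less obviously, in rhesus macaques. Their trunk may lie against the vagus or merge with it, and leaving the epineurium closed can put both in the cuff. Limited evidence indicates that this can change cardiac slowing into acceleration.

Borrow the macaque remedy. Identify the trunk under magnification, open the common covering without injuring fascicles, and move it clear of the cuff. Then verify with 30-second trains separated by at least 30 seconds of rest. Macaques breathing spontaneously under propofol show slower respiration with little heart rate change, though you'll need to establish the canine pattern. If the pulse rises, look for enclosed sympathetic tissue and reseat before interpreting any pupil data.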